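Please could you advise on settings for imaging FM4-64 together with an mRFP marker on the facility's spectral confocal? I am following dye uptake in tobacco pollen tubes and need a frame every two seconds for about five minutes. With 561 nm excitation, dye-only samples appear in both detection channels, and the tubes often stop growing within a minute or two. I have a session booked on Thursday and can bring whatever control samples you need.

Your dye-only result is expected, because 561 nm excites both labels and their emissions overlap. I'd use that single line with narrower windows and linear unmixing, and cut the light dose, which is the likeliest reason growth stops.

1. Collect simultaneously at about 575 to 610 nm for mRFP and 670 to 760 nm for FM4-64. Some dye will remain in the first channel, so avoid saturation to let unmixing remove it.
2. Start at 0.5 to 1% laser power with the most sensitive detectors, a water-immersion objective and a pinhole of 1.5 to 2 Airy units.
3. Scan one plane at 512 by 256 pixels, with about 1 µs dwell and no averaging, every two seconds for 150 frames. Leave room ahead of the tip and focus using transmitted light.
4. Use about 1 to 2 µM FM4-64 in the same growth medium, in a glass-bottomed dish to avoid squashing the tubes.

On Thursday, bring unlabelled, dye-only, mRFP-only and double-labelled tubes, germinated in staggered batches. Record the single labels at your final settings as unmixing references.

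First, watch stained tubes for five minutes without the laser. If they stall, lower the dye and check the medium and mounting. If they stall only during scanning, reduce power further or use a resonant scanner, if available.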